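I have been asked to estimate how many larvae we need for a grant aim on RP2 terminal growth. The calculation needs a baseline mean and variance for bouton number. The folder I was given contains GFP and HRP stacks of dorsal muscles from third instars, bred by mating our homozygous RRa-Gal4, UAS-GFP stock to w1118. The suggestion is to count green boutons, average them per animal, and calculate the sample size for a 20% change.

The w1118 parent means these larvae carry just one driver-GFP chromosome. At this age, that should label essentially aCC alone, so I would be powering the aim on the wrong neuron's variance. RP2 generally appears with two copies.

Not every lab finds this, so I will check whether GFP is confined to muscle 1 while muscles 2, 9 and 10 show only HRP. If so, I will image homozygotes, confirm RP2 labeling, and calculate from boutons traceable to it. The proposed crosses must also deliver the driver from both parents, controls included.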